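Antibody staining is meant to confirm that a fluorescent reporter lights up the right cells. When the reporter carries a leftover piece of the antibody's target, however, the stain simply follows it everywhere, including into cells where it doesn't belong.

Interviews are likewise meant to confirm feed mill records of antimicrobial use on dairy farms. But mills never see veterinarians' direct sales, and farmers may not mention them, so identical counts can both be short. Neither check is independent of the error it should catch.

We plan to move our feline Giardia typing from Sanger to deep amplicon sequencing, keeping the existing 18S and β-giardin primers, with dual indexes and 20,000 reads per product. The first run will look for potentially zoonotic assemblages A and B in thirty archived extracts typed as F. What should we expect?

The instrument changes, but every result still comes through the same selective step, so old and new may agree by construction. Reads follow the PCR product as the stain follows the reporter, and unamplified DNA, like a direct sale, enters neither record. Expect mostly F, even if some cats carry more. Depth may recover weakly amplified types, but that needs testing.

With Sanger reading, both assays often miss B, probably through preferential amplification. Their concordance does not exclude co-infection, so proceed as follows.

1. Sequence known mixtures of F with A and with B, to see whether the gap persists.
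2. Add glutamate dehydrogenase for every extract.
3. Count reliable A or B at any locus, repeating surprises.
4. Report F-only extracts as "undetermined" unless assays shown to reveal both A and B have worked on them.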